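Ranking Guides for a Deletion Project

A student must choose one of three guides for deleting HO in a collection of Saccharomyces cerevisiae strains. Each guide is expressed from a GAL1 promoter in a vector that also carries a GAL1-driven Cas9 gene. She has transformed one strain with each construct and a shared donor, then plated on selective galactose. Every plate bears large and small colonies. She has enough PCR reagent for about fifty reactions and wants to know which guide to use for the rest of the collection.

The ranking depends on which colonies she samples. The vector's two GAL1 promoters can recombine, producing large, poorly edited colonies, so sampling the biggest could make an excellent guide look weak. She should genotype twelve small, isolated colonies per guide, even though losing HO should not slow growth. Each guide's score is the number edited divided by the number tested. This describes its yield among small colonies, and close scores should count as ties. Testing four large colonies per guide, tallied separately, gives a rough check that the size pattern holds for her vector.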